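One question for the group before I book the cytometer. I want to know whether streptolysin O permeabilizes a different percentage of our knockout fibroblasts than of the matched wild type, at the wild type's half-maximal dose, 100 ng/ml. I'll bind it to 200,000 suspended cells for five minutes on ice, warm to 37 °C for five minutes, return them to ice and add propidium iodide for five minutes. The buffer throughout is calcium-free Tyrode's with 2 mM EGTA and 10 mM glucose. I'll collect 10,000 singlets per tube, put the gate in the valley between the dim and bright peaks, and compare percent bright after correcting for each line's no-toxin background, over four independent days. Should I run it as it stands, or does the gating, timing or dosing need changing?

A cell becomes bright when propidium iodide reaches its nucleic acids, so the assay counts cells that are still permeable during staining. Because dye is added after warming, a cell that was perforated and then resealed would look untouched, and a repair difference could pass for a difference in susceptibility. However, rapid repair of streptolysin O lesions depends on calcium entry. Calcium-free buffer with 2 mM EGTA throughout suppresses it, and the return to ice further limits membrane traffic. Five minutes is ample for such a small dye to enter through these large pores, so the timing is sound.

Cells damaged by detachment or chelation would also be bright, and one line might be more fragile. Each line's no-toxin control measures that contribution, while the short exposure and glucose should help keep it low. Differences in cell size or DNA content could shift the bright peak, but a gate in the valley makes the percentage largely insensitive to such shifts. Complete disintegration would hide affected cells, although it is unlikely to be substantial after five warm minutes at a half-maximal dose. Permeabilized cells can lose forward scatter, but fibroblasts ordinarily remain distinct from debris.

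The dose sits where the wild-type response has room to move in either direction, and equal cell numbers keep toxin per cell matched. Altered cholesterol or toxin binding in the knockout would be a cause of a real difference in permeabilization, so it would not invalidate the comparison. A full titration would answer a broader question than the one posed. With 10,000 singlets, counting error near 50% is about half a percentage point, leaving variation between days as the main uncertainty, which the four independent comparisons address.

The design can be expected with good confidence to measure the intended difference. It should be run as it stands.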